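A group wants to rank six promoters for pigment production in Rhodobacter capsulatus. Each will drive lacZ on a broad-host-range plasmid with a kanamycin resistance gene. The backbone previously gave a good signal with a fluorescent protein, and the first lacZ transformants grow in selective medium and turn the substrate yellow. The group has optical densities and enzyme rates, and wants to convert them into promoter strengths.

A ranking based on rate divided by optical density could mistake a scarce plasmid for a weak promoter.

Let f be the fraction of cells carrying plasmid, n the copies per carrier, and p the output per copy. Signal per cell is approximately

S = f × n × p.

S tracks p only if f × n is comparable between strains. Growth under selection does not guarantee this, since cells that lose the plasmid may keep dividing if the drug acts slowly.

With c chromosomes per cell, total DNA gives

R = marker copies / single-copy chromosomal gene copies = f × n / c.

Thus S = c × R × p, and R must be measured. It can change with marker, origin and cargo. In Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1 carrying mRFP, yet can leave R below one with lacZ cargo or an RSF1010 origin. Gentamicin is the default there, although weak killing remains an unproven explanation. Rhodobacter needs its own comparison:

1. Expose wild type to each candidate antibiotic under assay conditions and time growth arrest. Plate without drug and allow ten days for survivors. Favor fast, irreversible action.
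2. Put a terminator between marker and reporter, or point the marker away, because read-through inflates p.
3. Pilot the actual lacZ plasmid with each marker. This matters most, since success with the fluorescent version may not transfer.
4. Extract total DNA at mid-exponential phase. Determine R by qPCR, using standard curves with 90–110% efficiency. Below one, maintenance is poor, so change the marker before raising the dose.
5. Compare independent transformants and revived stocks. R is an average, so also count dark cells by flow cytometry for any fluorescent constructs.
6. Repeat in every growth mode you will use.

Once R is adequate and similar across constructs, differences in S can reasonably be assigned to the promoters.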